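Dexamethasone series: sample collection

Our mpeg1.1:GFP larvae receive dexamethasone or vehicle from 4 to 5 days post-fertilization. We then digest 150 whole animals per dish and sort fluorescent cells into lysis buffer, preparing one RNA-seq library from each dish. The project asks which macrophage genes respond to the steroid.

1. Treat green cells as a mixture. At this stage, *mpeg1.1* is already active in metaphocytes, dendritic-like cells, NK-like cells and neutrophils, so removing autofluorescence leaves them behind. Steroid-driven changes in their numbers could imitate regulation.
2. Use fish also carrying red *mfap4*, and collect cells with both colors to add evidence of identity.
3. Confirm by qPCR, in both treatments, that this depletes *cldnh*, *flt3*, *eomesa* and *lyz* relative to all green cells. The second label may also be shared.
4. If depletion fails, sequence single cells and sum macrophage counts per dish, so identity comes from transcriptomes.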